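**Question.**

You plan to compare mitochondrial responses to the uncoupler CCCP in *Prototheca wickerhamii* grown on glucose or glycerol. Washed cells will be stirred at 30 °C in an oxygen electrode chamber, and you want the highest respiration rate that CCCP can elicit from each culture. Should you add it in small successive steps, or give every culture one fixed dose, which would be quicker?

**Model answer.** A familiar test is being moved into an unfamiliar organism, where an indirect signal may lose its usual meaning. Indeed, in this species CCCP can increase the red/green ratio of the dye JC-1, suggesting hyperpolarization when the opposite is expected.

The reason is unknown, but that mistake requires a dye signal to be read as membrane potential. Here there is no dye, and the electrode measures oxygen, whose consumption is itself the quantity wanted.

Use the ordinary stepwise titration. Too little uncoupler gives a submaximal rate and too much inhibits respiration, and the best dose may differ between cultures. Record the basal rate, let the slope settle after each addition, and stop when it no longer increases. Report the peak rate per cell.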